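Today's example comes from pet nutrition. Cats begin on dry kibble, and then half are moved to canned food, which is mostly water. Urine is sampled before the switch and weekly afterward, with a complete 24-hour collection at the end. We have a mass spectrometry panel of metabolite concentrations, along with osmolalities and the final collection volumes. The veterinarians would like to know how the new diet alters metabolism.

Cats on wet food generally make more dilute urine, so you will want to divide by osmolality. But think about a signal that comes from the collection tube. It stays the same however much water the cat takes in. Halve the osmolality, and its corrected value doubles, in the canned group alone. You have invented a diet effect, and creatinine or probabilistic quotient scaling can invent the same one.

Your main protection is two checks on the uncorrected data.

Start by asking whether you can still measure each compound. Review peak identification and integration in the weakest urine. For every diet and week, count how many results fall short of the quantification limit. When many do, discard the compound or keep only the comparisons it can support. When just a handful do, retain those measurements and mark them. Model actual nondetects as censored, since a fixed replacement behaves just like our tube contaminant.

Now ask whether the compound follows dilution. Put log osmolality on the horizontal axis and log concentration on the vertical. You hope for a slope of about one. Little spread and a slope of about zero argue against dividing. Repeat this within diets and weeks, because the food might truly raise a compound while diluting the urine. This check rests on arithmetic and has no tested threshold, so judge it against confidence intervals and replicate precision.

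Take the compounds that fail to follow dilution out of the corrected dataset, note why, and inspect interesting ones as raw concentrations. For the survivors, µmol/L over mOsm/kg gives approximately µmol/mOsm, which you log before modeling.

Afterward, reexamine any curve that looks like osmolality turned upside down. And use those final collections. Concentration multiplied by volume gives daily excretion to compare between diets, and it may not confirm your normalized finding. The weekly spot samples offer no such test.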